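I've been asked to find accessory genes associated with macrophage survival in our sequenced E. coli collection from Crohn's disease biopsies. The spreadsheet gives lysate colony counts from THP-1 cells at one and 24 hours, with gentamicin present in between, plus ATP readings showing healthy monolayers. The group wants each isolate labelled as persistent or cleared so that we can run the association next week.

The natural first move is to threshold the ratio of late to early counts. But isolates that exit alive into gentamicin would get labelled cleared, whatever the ATP says, and I could end up mapping exit.

Before labelling, I need washed wells given two antibiotic-free hours, with supernatant (S) and lysate (L) both plated. Low retainers with high S/(S+L) stay unclassified.

I'll also plate each isolate's macrophage-free supernatant at intervals, because optical density can hide early divisions that inflate S. If numbers rise within those two hours, I'll shorten the collection.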